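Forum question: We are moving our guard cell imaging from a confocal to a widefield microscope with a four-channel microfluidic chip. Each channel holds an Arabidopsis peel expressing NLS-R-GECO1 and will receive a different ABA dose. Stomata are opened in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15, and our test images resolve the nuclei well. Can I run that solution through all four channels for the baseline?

Best answer: Keep it for the three hours of opening in light, but fill the chip with the same recipe minus CaCl₂. Even alongside 50 mM KCl, 20 µM calcium can drive nuclear fluctuations that you would mistake for ABA responses. You don't need a chelator. Record five minutes of baseline, then deliver each dose in that same solution, since restoring calcium adds a second stimulus. Keep the withdrawal short. The evidence comes from one laboratory, so first compare both buffers in full-length vehicle runs and confirm that ABA still works.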